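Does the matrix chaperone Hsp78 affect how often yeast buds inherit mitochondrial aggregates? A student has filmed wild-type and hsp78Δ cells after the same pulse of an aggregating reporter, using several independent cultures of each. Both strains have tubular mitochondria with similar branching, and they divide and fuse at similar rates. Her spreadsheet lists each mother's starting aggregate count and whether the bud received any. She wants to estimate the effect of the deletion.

A bud's chance of inheriting an aggregate depends on how many aggregates exist and where they sit in the network. A deletion can therefore change inheritance indirectly by changing mitochondrial shape. This happens in dnm1Δ, where unopposed fusion makes nets that concentrate aggregates and can disguise a retention defect. Testing fission consequently calls for tubular dnm1Δ fzo1Δ cells.

Here, both strains have similar tubules and similar dynamics. No nets are present to distort the comparison, so the single deletion can be compared directly with wild type.

Each division supplies one yes-or-no observation. If k of N buds in a culture receive an aggregate, the estimated probability is f = k/N. Average f across cultures for each strain, and subtract the wild-type mean from the mutant mean. With m cultures per strain and between-culture standard deviations s₁ and s₂, the standard error of this difference is √(s₁²/m + s₂²/m).

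Report the difference with a t-based confidence interval. Then repeat the comparison at matched starting counts, to see whether any effect simply reflects mothers carrying more aggregates.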